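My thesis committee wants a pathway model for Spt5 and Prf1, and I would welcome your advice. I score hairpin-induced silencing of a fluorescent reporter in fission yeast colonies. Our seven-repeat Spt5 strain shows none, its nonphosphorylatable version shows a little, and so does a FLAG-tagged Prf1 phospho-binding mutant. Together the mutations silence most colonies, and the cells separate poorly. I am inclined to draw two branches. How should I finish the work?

First rebuild the double mutant with the native eighteen repeats. Losing eleven repeats is a mutation in its own right. It can leave the control and the phosphosite single looking unchanged, yet turn an epistatic pair into a strongly synergistic one.

1. Have the full array synthesized with every phosphosite substituted, and put it at the spt5 locus.

2. Score replicate cultures of all eight combinations of length, site and Prf1 genotype. Mutant Prf1 with seven unsubstituted repeats tests whether truncation suffices for the interaction.

3. Within each length, use the single-mutant frequencies a and b to calculate a + b − ab for independence and max(a, b) for epistasis. Compare the double with both, including uncertainty.

4. Repeat the cell-separation assay, pairing tagged wild-type Prf1 with every array allele, because the tag itself can mimic a double-mutant defect.

Draw one branch if the full-length strains show epistasis. If synergy survives, two become more plausible, though partial-function alleles can synergize within one pathway. The evidence for length effects comes from this protein pair alone, and the mechanism remains unresolved.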